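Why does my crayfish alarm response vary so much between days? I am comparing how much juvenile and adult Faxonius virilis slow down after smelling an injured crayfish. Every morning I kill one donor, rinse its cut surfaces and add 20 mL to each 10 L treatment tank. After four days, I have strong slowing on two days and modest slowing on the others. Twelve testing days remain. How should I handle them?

Such data arise when donor and day change together, leaving you unable to tell which caused the swings. Daily killing is unnecessary, because promptly frozen wound rinse lasts about a month. Process three donors together, including both sexes and collecting 100 mL each. Filter, mix and freeze single-day tubes at −20°C. Dilute one tenfold each morning and use your usual volume within 3.5 hours. This removes donor variation and takes a quarter as many animals. Success with freezing varies among labs, so verify that your batch keeps slowing crayfish more than water does.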